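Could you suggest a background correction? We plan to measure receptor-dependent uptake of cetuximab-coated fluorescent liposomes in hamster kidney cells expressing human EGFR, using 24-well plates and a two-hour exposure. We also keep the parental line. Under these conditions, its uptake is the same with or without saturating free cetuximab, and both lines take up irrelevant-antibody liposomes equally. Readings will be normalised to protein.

The natural blank is your parental line, which means relying on a host to lack the activity you've added. Hosts with their own version can inflate a blank and make the specific effect look smaller. Some hamster cells do show a little cetuximab-blockable delivery, probably through hamster EGFR, and then background has to come from blocking within each line.

That problem requires part of the parental signal to depend on the antibody's binding site. Saturating cetuximab leaves yours unchanged, and your lines also match in nonspecific uptake, so parental subtraction is sound. Normalise to protein, remove each line's vehicle blank, and subtract the parental value from the engineered one.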